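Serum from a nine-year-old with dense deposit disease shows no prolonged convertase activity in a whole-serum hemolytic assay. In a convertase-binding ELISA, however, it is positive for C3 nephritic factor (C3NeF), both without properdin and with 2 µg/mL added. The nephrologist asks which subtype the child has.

**1. The antibody binds, yet does nothing in whole serum. What does that suggest?**

It may be properdin-inhibited, stabilizing convertases only when properdin is absent or blocked. A properdin-independent antibody should also work in whole serum.

**2. Why doesn't the second ELISA result establish independence?**

The added properdin is below circulating levels. An inhibited antibody can lose about half its binding there and still exceed the cutoff. Independent antibodies lose some binding too, so one concentration leaves the subtype undetermined.

**3. How should the subtype be assigned?**

Mix patient and normal serum equally. Assemble convertases on rabbit erythrocytes under C5 blockade, with and without a properdin inhibitor, then develop lysis separately. Once control lysis returns to background, divide patient lysis by that of matching pooled normal serum. Ratios above the healthy mean plus three standard deviations are positive. Activity only under properdin blockade means inhibited, in both conditions means independent, and only without blockade means dependent. Confirm with purified immunoglobulin, and support the assignment with an ELISA properdin titration against functionally typed references.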